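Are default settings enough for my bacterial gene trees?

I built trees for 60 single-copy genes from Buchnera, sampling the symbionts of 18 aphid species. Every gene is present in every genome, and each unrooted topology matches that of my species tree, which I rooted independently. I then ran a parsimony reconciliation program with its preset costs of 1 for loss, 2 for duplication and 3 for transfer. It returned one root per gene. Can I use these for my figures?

Your gene trees all match the species tree, with exactly one copy per genome, and that settles the choice of costs. Placing each root on the species tree's deepest split requires no duplication, transfer or loss, so it costs zero. Any other placement needs at least one event. The same root therefore wins under any positive costs, and you can keep your results.

Settings matter when horizontal transfer has made the trees disagree. In that case, charging 5 per transfer tends to locate roots better than charging 3. With abundant transfer or appreciable reconstruction error, minimal ancestor deviation rooting beats even the adjusted parsimony, and heavy transfer draws parsimony roots out toward the leaves. You have no such conflict to explain, as one would expect for a maternally inherited symbiont with little opportunity for gene exchange.

Confirm that the output lists a total cost of zero for each gene, which also catches mismatched labels. Then draw the figures, report the default costs, and say how you rooted the species tree, since your gene roots depend on it.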